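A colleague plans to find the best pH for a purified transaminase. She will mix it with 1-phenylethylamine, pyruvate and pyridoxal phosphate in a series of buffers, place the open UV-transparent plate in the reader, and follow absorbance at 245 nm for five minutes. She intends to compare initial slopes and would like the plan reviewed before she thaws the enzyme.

The signal in this assay arises when the enzyme transfers an amino group from 1-phenylethylamine to pyruvate, leaving acetophenone, which absorbs strongly at 245 nm. At assay concentrations acetophenone stays dissolved, so the beam samples it evenly.

Plate handling needs more thought when the donor is 2-(4-nitrophenyl)ethan-1-amine. That reaction makes a red precipitate, which can be collected as a transparent layer on a clear adhesive seal by shaking the plate upside down. The plate is then read upright at 440 nm through the same seal, because replacing the seal would remove the signal.

Her donor makes no such solid. Inversion would collect nothing, and an ordinary adhesive film could add ultraviolet absorbance of its own. She needs only the usual controls, namely an enzyme-free blank for each buffer, a constant temperature, and an enzyme dilution that keeps the early trace straight and within the reader's range.

The plan is sound. She should run the plate upright and choose the pH with the steepest blank-corrected initial slope.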